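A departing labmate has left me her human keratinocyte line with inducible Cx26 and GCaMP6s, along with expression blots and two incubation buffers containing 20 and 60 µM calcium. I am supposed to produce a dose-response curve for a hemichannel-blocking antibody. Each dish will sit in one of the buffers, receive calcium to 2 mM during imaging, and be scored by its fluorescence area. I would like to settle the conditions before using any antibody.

These traces arise in two stages: calcium entry probably makes the early spike, and the cell then adds a prolonged wave, perhaps by releasing stored calcium. My area will be mostly wave. Although 20 µM should open more channels, it can suppress that second stage entirely, squeezing my doses into a narrow signal range.

So I will equilibrate in 60 µM for 15 minutes and require a second peak around 2–3 minutes in antibody-free dishes. The basis for this choice is limited, so I will first check which buffer better resolves inhibition by 100 µM flufenamic acid.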